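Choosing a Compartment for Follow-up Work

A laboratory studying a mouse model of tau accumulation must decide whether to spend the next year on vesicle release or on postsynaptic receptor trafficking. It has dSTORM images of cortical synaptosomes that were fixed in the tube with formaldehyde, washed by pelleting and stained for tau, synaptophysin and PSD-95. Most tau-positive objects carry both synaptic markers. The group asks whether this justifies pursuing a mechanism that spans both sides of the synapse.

The particles were free to collide when they met formaldehyde. This fixative clumps synaptosomes despite cold, short exposure and glycine, probably because its reversible chemistry cannot be fully quenched. An object bearing all three markers may thus be a tau-containing terminal joined to unrelated postsynaptic material. Rejecting large objects leaves such pairs behind and may bias the sample. The error has not been measured, so the decision should await a new preparation.

Fix that preparation with ethylene glycol bis(succinimidyl succinate), or EGS, whose leftover reactive groups can be permanently inactivated.

1. Coat ethanol-rinsed coverslips with 1% 3-aminopropyltriethoxysilane at 60°C for 20 minutes. Wash three times with water and dry.
2. Take up the synaptosomes in ice-cold PBS free of Tris and other amines, and pass them through a 27-gauge needle once.
3. Freshly dissolve EGS at 45.6 mg/mL in dry DMSO. Dilute it 1:50 into the sample, giving 2 mM, and incubate for 10 minutes.
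4. Stop the reaction with 50 mM glycine, pH 7.0, at 4°C for 30 minutes.
5. Allow one hour for the negative particles to bind the positive glass, without centrifuging.
6. Wash twice with PBS, apply 0.05% Triton X-100 for 10 minutes, then block and label.

Handling matters too. Pelleting alone can make roughly a tenth of events detectable aggregates, and delays add more, so limit both. Carry a mixture of two separately dyed aliquots through the procedure and count two-color objects. This gives a lower bound, since same-color aggregates go unseen. Also dilute until chance neighbors are rare, and confirm that brightfield sizes match an equally dense unfixed sample, because the advantage of EGS rests on qualitative observation.

Only tau colocalization that survives these controls should guide the year's work.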